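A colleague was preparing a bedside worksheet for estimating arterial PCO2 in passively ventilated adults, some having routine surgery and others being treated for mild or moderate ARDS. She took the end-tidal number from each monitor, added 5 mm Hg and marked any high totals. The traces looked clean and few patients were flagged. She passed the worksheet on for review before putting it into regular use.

The addition is reasonable for routine anaesthesia with a typical gradient. In ARDS, however, the shortfall is roughly twice as large, varies widely and grows with hypercapnia, so the worksheet could miss the patients it should flag.

A larger constant would leave that scatter untouched. She should instead sample a different breath, because what looks like fixed dead-space dilution disappears, on average, after a long pause and exhalation.

In stable patients who make no efforts and can tolerate pausing, she should select a rate of 10 and an inspiratory-to-expiratory ratio of 1:2, with oxygen unchanged. She should then hold end-inspiration for 10 seconds, record the end of the plateau on the first 4-second exhalation, and return to the original settings. Lengthening expiration alone appears insufficient, and immediate repeats should not be averaged.

The added 5 must then go. This reading already averages 1–2 mm Hg above arterial, with a standard deviation around 3. Values over 48 suggest hypercapnia, although lower ones cannot exclude it. Support in ARDS is slight and confined to COVID-19, so she should verify agreement with blood drawn immediately beforehand.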